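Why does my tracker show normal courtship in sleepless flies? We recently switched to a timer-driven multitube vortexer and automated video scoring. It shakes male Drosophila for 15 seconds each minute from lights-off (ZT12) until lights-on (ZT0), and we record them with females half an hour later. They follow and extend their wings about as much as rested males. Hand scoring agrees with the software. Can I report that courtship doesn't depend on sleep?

Not yet. That overnight window generally spares morning courtship, however you score it. Expect a reduction with ZT16-ZT4 and a severe one with sixteen hours, though these timings have narrow support and need piloting on your vortexer.

Program ZT12-ZT4 at 15 seconds per minute. To check for mechanical stress, also run ZT20-ZT4 at 30 seconds per minute, which matches total vortexing and finishing time. Record both beside unshaken males at ZT4.5. Much better courtship after the shorter window implicates extended sleep loss, since the amount of shaking was equal.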